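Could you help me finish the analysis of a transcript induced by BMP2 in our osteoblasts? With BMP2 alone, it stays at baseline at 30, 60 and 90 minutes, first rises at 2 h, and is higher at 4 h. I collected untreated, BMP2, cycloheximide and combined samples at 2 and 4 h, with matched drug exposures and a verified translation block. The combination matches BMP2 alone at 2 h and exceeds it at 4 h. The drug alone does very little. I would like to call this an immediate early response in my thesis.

Most people would start by comparing induction with and without cycloheximide and reading preserved induction as immediate early. For your experiment, that is the right approach.

The comparison becomes unreliable when the first drug-treated sample is taken well after the transcript starts rising. An early shortfall can disappear by then, probably through stress signalling and the loss of feedback repressors. Your transcript, however, is flat through 90 minutes. Your 2 h sample captures its onset, and at 1 h there would be no induction to inhibit. You can work with the samples you have.

1. Convert your measurements to linear relative expression. For each time, label the untreated value U, the BMP2 value S, the cycloheximide value C and the combined value B.
2. Confirm across biological replicates that S significantly exceeds U at both times, since that difference will be your denominator.
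3. Work out the fraction of induction lost, 1 − (B − U)/(S − U). From your description, it should be near zero at 2 h and negative at 4 h. A negative value means superinduction, which is common among immediate early transcripts.
4. Work out 1 − (B − C)/(S − U) as well. This subtracts the drug's own contribution on the assumption that it is additive. With C close to U, the answers should agree.
5. If inhibition is below the customary 20% boundary at both times, call the transcript immediate early. Its slow start does not disqualify it, because the class depends on whether induction needs new protein.
6. Present the four conditions beside the BMP2 time course so that your examiners can see when the response begins.

Provided the arithmetic bears out your description, you can write: "Induction was resistant to cycloheximide from its onset at 2 h, identifying this transcript as an immediate early response to BMP2 in these osteoblasts."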